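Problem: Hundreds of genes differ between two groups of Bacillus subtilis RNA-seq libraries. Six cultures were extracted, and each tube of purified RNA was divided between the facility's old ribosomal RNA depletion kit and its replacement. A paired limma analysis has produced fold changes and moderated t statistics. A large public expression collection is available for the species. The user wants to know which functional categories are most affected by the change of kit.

The standard remedy is to sort genes by fold change or test statistic and run preranked enrichment. Its weakness appears when living bacteria respond to a treatment. Genes with high transcriptional plasticity, meaning a wide expression range across conditions, tend to move furthest and crowd out tightly regulated pathways. In that setting, you would estimate plasticity from a large compendium for the species and regress it out before ranking.

Here, however, both libraries in each pair came from one tube of purified RNA. No cell experienced the difference between kits, so gene regulation cannot have shaped these fold changes. They reflect handling effects, such as off-target probe binding or loss of short transcripts. Adjusting for plasticity could only distort that picture.

Proceed with the ordinary analysis. Rank all adequately measured genes by the paired moderated t statistic, run enrichment, and report unadjusted fold changes to show the size of each distortion. Inspect the most depleted transcripts for shared length or similarity to the probes, and use a single kit within any future experiment.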